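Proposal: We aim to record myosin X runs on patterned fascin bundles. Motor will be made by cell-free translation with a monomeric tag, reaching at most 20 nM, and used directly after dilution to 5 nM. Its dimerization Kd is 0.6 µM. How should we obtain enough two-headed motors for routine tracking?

Review: A weak complex is being diluted shortly before use, which can make equilibrium estimates too pessimistic. Full-length myosin X freshly diluted from about 10 µM gives useful runs, probably because pairs made in the stock last into the assay.

That requires a stock in which pairs have formed. This protein never exceeds 20 nM, where only about 6% of chains are paired, so there is little to carry over however quickly one loads. The ordinary prediction of scarce dimers holds, and a forced dimer is the sensible choice.

Retain the complete antiparallel coiled-coil, followed by a flexible linker of about twenty residues and a leucine zipper. As with any fusion, validate its speed and steps against native behaviour on bundles and single filaments.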